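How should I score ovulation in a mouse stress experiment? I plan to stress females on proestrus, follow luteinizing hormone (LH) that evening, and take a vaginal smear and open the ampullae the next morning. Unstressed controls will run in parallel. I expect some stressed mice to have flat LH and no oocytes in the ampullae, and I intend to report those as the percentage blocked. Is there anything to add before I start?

Add a search of the rest of the oviduct. Most mice fitting your description have no oocytes anywhere, but now and then one has them past the ampulla, and you would be calling her blocked when she had ovulated.

Take both oviducts about 16 to 17 hours after the expected LH peak, and make sure your controls show swollen ampullae holding cumulus-enclosed oocytes. Work in buffered saline. If an ampulla is flat or yields nothing, pull the whole tube open with fine needles, noting how many oocytes you find, where they lie and whether the tissue was damaged.

Your smear won't substitute, because estradiol produces an estrous smear even without ovulation. LH also sometimes disagrees with the oocyte count.

The finding comes from very few mice of one strain under one combined stress, so check your own model, and keep checking after a cohort shows nothing. Nobody knows whether these mice ovulate early or move their oocytes faster. Give them a separate category with timing unconfirmed, and report "no ovulation detected by collection" only for mice with nothing anywhere in either oviduct.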